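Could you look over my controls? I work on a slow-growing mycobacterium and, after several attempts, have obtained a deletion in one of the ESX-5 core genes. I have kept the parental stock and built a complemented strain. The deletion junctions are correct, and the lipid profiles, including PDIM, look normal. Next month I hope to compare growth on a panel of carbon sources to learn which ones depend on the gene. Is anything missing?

Yes, you need a functional test of the outer membrane. Leaky cells tolerate losing these otherwise essential genes, so your eventual success may reflect an unrelated envelope fault. Some such faults spare PDIM and would escape your lipid analysis.

Seed parent, mutant and complement into soft-agar overlays on the same day, with three or more plates each. Add discs containing ampicillin (200 µg) and the beta-lactamase inhibitor clavulanic acid (25 µg). Those amounts come from M. marinum, so confirm that they distinguish your parent from a known leaky strain. After confluent growth, compare inhibition areas, π × (diameter/2)², allowing for replicate scatter. Larger zones suggest easier entry.

Look hardest at whether putting the gene back removes any hypersensitivity.

- If it persists although PE_PGRS secretion is restored, you probably have a secondary defect. Report only growth phenotypes that complementation corrects, and state that they apply to a permeable background that could mask uptake requirements.
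- If it disappears, the gene itself is implicated, which would be unexpected.
- If neither strain is hypersensitive, proceed after making sure that no functional gene copy remains in the mutant.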